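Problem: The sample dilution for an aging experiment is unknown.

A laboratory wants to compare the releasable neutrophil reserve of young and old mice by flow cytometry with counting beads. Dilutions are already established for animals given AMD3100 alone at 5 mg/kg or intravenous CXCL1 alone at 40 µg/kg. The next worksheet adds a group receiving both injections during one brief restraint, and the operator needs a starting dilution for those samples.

The single brief restraint means that the two agents will arrive back to back. At these doses, concurrent exposure can kill mice quickly, even those with no mutation. Uneventful dosing with each compound does not establish that the pair is safe.

Correction: Rewrite the worksheet so that the mouse receives AMD3100, returns to its cage for 20 minutes, and then receives CXCL1 intravenously. This order and interval have been tolerated, whereas shorter waits and the opposite order are not established. Match the timing with vehicle in the other groups.

Dilution: Begin with twice the dilution used for single-agent blood. The sequential response is approximately additive, around 10 to 14 times baseline, so counts should at most roughly double those from one compound.

Verification: The hazard is poorly characterized, reports from different labs are mixed, and its size in old, unirradiated mice is unknown. Run a few animals of each age on the corrected schedule, under constant observation after CXCL1 and with predefined humane endpoints. If any become distressed, stop and review the dosing.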